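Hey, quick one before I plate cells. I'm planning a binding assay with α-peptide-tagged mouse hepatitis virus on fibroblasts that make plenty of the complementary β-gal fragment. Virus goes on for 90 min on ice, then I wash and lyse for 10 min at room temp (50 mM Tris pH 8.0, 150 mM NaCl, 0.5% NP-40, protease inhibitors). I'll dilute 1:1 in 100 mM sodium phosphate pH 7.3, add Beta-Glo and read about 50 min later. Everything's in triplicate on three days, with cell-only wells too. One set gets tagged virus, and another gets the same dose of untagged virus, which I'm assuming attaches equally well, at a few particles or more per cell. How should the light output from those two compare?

Let's follow the tag. On ice, virus attaches but barely enters or fuses, so the α-peptide stays apart from the cellular fragment. Then NP-40 dissolves both the cell membranes and the viral envelope, and the two pieces can meet wherever the tag sits in the virion. They assemble into active β-galactosidase, which releases luciferin from the Beta-Glo substrate to give light. Untagged virus brings no α-peptide, however well it binds.

Now suppose we got a flat result with tidy replicates and clean cell-only wells. Those controls can't show that the enzyme works in the lysate, so we might suspect detergent carryover. It would have to remove nearly all the activity to erase the difference. But NP-40 is mild and nonionic, and we dilute it to 0.25% before adding reagent, which lowers it further. β-galactosidase is routinely assayed in this sort of lysate, and the pH suits it. Any modest inhibition would shrink the signal without changing the ranking.

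We might also wonder whether too little complemented enzyme forms, since the negative controls would miss that too. However, a few particles per cell across thousands of cells, each carrying many tagged proteins, is a reasonable input for such a sensitive readout. The partner fragment is abundant, and about an hour gives time for assembly and substrate turnover. Complementation need not be complete for us to see it.

So we should get clearly more light from the tagged virus, with the untagged virus at about the cell-only background. The exact ratio depends on dose and background, but the excess should rise with the amount of tagged virus left after washing. We don't need fusion for this signal, because lysis brings the fragments together. Go ahead and plate, and keep the interval before reading the same across wells, since the signal may still be climbing.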